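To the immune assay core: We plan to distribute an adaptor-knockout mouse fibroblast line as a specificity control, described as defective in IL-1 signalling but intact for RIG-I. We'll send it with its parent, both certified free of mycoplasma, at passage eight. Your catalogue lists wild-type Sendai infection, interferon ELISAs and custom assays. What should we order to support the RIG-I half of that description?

Reply: Contamination often confuses innate immune assays, but your certificates cover the main culprit. The harder matter is that "intact" describes a whole pathway, while our standard service samples one stimulus and one type of output. Partial or branch-specific losses can slip through so narrow a check.

TRAF6, itself an IL-1 adaptor, is the known example: its contribution goes unseen in Sendai-induced interferon, possibly because of viral antagonists. If yours is similar, recipients would trust a compromised control.

Since even a full interferon response to wild-type Sendai wouldn't justify your label, order a custom panel. We'll compare that virus directly with established C- or V-deficient strains, Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA. Request IFNα and IFNβ, IL-6 and IκBα transcripts for NF-κB, IRF3 dimers, and early and late non-α4 IFNα transcripts for IRF7. Use "intact" only if all match the parent, and list the tested conditions on the datasheet.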